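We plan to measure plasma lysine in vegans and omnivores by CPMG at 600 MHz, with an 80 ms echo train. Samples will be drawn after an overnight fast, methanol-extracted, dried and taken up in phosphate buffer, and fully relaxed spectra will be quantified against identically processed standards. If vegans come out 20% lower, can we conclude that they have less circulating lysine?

Most people would ask about the last meal, but your overnight fast takes care of that.

You are also counting molecules through a filter that rejects anything tumbling slowly. That undercounts small molecules when there is something large in the tube for them to bind. In whole plasma, rapid exchange with protein can hide up to half the lysine signal and broadens what remains, so at your settings one would multiply by about 1 + 0.567 × the shim-corrected excess linewidth in Hz.

Your methanol step, however, precipitates the protein and releases loosely bound lysine before acquisition. Integrate against your standards as planned. Provided the difference stands clear of the variation between people, you can report lower total plasma lysine in your vegan group.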